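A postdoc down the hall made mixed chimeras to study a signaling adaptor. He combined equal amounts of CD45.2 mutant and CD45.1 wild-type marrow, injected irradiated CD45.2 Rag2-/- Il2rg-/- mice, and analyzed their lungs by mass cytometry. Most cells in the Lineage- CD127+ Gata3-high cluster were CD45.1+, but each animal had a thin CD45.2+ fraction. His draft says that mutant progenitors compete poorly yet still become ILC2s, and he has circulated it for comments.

The claim that mutant progenitors become ILC2s is not yet supported, because the CD45.2 channel collects the host along with the mutant. Rag2-/- Il2rg-/- lungs can harbor a little pool of Lineage- CD127+ cells, some Gata3-high, that are negative for ST2 and CD25. That pool could be his whole thin fraction, and neither a CD45.1 competitor nor a different instrument removes it. Findings differ among labs and rest on descriptive staining of unirradiated lungs, so he should test his own colony.

Ideally, he would repeat with hosts distinguishable from both donors, such as CD45.1/CD45.2 heterozygotes. With the present strains, he should proceed as follows.

First, he should add hosts given no marrow and hosts given wild-type CD45.1 plus wild-type CD45.2 marrow. Conditioning, timing and staining must match. A workable schedule is 200 cGy twice, four hours apart, two million cells the following day, and harvest after six weeks. Irradiation may leave the host cells in place.

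Second, and most important, he should narrow the Lineage- CD127+ Gata3-high RORγt- population to cells bearing both ST2 and CD25. The gate is usable when ungrafted mice leave it practically vacant and wild-type chimeras fill it. He should examine cell totals as well as proportions.

Third, he should verify mutant engraftment through CD45.2+ B or T cells, which the host cannot make.

Fourth, within each mouse's mature gate, he should divide CD45.2 by CD45.1 values for cell number and, where there are enough cells, marker intensity. The benchmark is the control chimeras' ratio, which need not be one. After irradiation, CD45.1 marrow may lead slightly at first, while CD45.2 tends to win later.

Mature CD45.2+ cells clearly above background would justify his sentence. Cells without ST2 and CD25 could be residents, blocked mutant cells or mutant cells with changed markers. Those require a donor label or genotyping of cells sorted from a separate aliquot, and until then the draft should say inconclusive.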